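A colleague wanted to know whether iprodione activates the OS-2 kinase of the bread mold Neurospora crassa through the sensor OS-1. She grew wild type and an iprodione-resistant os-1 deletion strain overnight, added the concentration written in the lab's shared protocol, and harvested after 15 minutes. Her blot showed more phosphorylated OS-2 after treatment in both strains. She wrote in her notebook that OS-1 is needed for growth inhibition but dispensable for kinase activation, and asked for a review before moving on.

A phosphorylation band adds up every input that reaches the kinase. Near the growth-inhibiting concentration, a drug may act only through its sensor, while a large excess may also get in by another route. A resistant mutant can therefore respond even when the missing sensor is essential at lower doses. Her single concentration cannot settle the question, so she should do the following.

1. Estimate the IC90, the concentration that reduces wild-type growth by 90%, and divide the protocol dose by it. A plate value is only a rough guide for liquid culture.
2. Treat both strains with vehicle and about 1, 10 and 100 times the IC90. This is the most important change.
3. Measure phosphorylation and target transcripts. Compare each strain with its own vehicle control and with untreated wild type, since deletion can shift the baseline.
4. Judge dependence at the lowest doses that clearly activate wild type, and report the range over which it holds. If the mutant responds only at the top, her notebook entry understates the sensor's role.
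5. Wherever the mutant stays flat, use osmotic shock to confirm that its pathway still works.
6. If it responds at the top dose, test deletions of the response regulator RRG-1 and of OS-2 there. Loss of transcript induction in both would suggest that the extra input enters at or above RRG-1.
7. Score growth separately for every strain, because resistance and acute signaling do not reliably predict each other.

With fludioxonil in Aspergillus, signaling can require the sensor at 1 and 10 times the IC90 yet partly bypass it at 100 times. That figure rests on little evidence, and the mechanism is unknown. She needs to find her own range for iprodione and recheck it whenever culture age, medium or exposure time changes.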